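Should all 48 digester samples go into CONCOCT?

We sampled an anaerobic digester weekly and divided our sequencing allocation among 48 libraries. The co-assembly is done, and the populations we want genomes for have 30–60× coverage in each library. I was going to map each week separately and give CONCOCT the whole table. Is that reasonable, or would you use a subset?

Cutting down to a subset would throw away useful abundance contrasts. Having many samples can hurt CONCOCT when a fixed budget leaves each at around 1–2×, because pseudocounts and counting noise then deform the log profiles. That is when fewer, deeper libraries or a multinomial count model help.

Your targets have at least 30× in every library, far from zero. Run CONCOCT on all 48 columns as planned. Experience with sample numbers differs between labs, so verify your bins in the usual way, using single-copy genes to estimate completeness and contamination.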